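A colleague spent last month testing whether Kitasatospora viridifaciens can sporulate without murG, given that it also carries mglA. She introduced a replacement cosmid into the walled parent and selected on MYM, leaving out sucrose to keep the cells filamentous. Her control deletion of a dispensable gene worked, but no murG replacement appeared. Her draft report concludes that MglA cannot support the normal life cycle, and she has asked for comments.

Most people would start on MYM as she did, since sucrose induces wall-deficient cells. However, this tests whether a mutant can be recovered there, which differs from whether it can live there. A murG deletion can fail the first test and still grow and sporulate normally once established. Her control shows only that delivery works.

She should withhold the conclusion and repeat the selection on L-phase medium (LPMA), with its 20% sucrose, magnesium and horse serum. A reasonable starting point is 30°C, with selective antibiotic and donor counterselection applied after about 20 hours. Colonies may need one to two weeks.

Every restreak should also be on LPMA until she has marker-resistant, backbone-sensitive clones, since returning earlier would put the actual gene loss back on MYM. Sensitive PCR must then exclude surviving murG copies.

Her concern about sucrose is met by moving confirmed clones promptly to MYM and scoring spores against the parent after about seven days. Why LPMA helps is untested, and recovery rates are unknown, so she should keep parallel MYM selections.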